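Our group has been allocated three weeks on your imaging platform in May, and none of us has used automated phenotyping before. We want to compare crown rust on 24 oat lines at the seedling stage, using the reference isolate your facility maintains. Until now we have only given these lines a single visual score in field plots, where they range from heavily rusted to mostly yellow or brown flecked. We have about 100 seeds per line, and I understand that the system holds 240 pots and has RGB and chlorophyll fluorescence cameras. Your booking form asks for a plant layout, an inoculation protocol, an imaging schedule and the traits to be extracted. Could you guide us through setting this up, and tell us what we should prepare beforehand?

I'd run one well-replicated experiment, imaging from just before inoculation to day 14, with the spare week covering setup and delays. Since your lines range from rusted to flecked, the analysis must separate pustules from yellow and brown tissue, or strong resistance reactions could be scored as severe disease.

1. Start preparing six to eight weeks ahead. Request fresh spores, confirm pot and dew chamber arrangements, and test germination on ten seeds per line. Inoculate those seedlings as a pilot, because the reference isolate may behave differently from your field population. Ask for some pilot images to train the analysis.

2. For the layout, use six randomized blocks of 40 pots. Each holds all 24 lines inoculated, 12 lines mock treated, and susceptible and resistant checks under both treatments. This gives six inoculated and three mock pots per line. Sow two seeds per pot about ten days before inoculation and thin to one.

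3. Inoculate when the first leaf is fully expanded. Spray urediniospores in light mineral oil, starting around 2 to 5 mg per ml and adjusting in the pilot to give separate pustules. Mocks get oil alone. Let the leaves dry for an hour, give 16 to 20 hours of dark dew at 18 to 20°C, then grow at about 20°C with 16-hour days. Check spore germination on water agar the day before.

4. Take baseline images, then image daily at the same hour, dark adapting for 20 to 30 minutes before measuring Fv/Fm. If throughput is limiting, run fluorescence on alternate days. Hold the inoculated leaf flat, since upright oat leaves image poorly from above.

5. Request leaf area, percentages of pustule, chlorotic and necrotic area, pustule number and size, time to first sporulation, and area with reduced Fv/Fm. Fluorescence responds to both defence and disease, so interpret it alongside RGB.

Score infection types by eye around day 12 to validate the images, and keep the remaining seed for an independent repeat of the interesting lines.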